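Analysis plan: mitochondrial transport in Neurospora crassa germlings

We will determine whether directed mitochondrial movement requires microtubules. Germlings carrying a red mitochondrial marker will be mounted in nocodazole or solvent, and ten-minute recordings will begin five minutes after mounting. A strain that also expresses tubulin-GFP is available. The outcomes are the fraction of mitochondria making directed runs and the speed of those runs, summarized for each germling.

Dose selection will precede all scoring. The customary yeast dose of about 50 µM may leave bundles that still carry cargo, falsely suggesting independence. Podospora anserina retains bundles at 175 µM and needs about 350 µM for immediate depolymerization. That evidence is narrow and other laboratories' results are mixed, so we will check Neurospora directly.

1. We will prepare a 33 mM stock in DMSO, so that 350 µM requires only 10.5 µL per mL of final medium. Dilutions will be fresh and inspected for crystals.
2. We will mount dual-labelled germlings at 30, 50, 90, 175 and 350 µM, with about 1.1% DMSO throughout, including controls.
3. The working dose will be the lowest that clears bundles within five minutes.
4. Both channels will be recorded, and movement will be scored over whole recordings. Continued movement in cells with remaining bundles or unreadable tubulin signal will be classed as inconclusive.
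5. If movement stops, we will test recovery after washout, since a high dose could be toxic.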